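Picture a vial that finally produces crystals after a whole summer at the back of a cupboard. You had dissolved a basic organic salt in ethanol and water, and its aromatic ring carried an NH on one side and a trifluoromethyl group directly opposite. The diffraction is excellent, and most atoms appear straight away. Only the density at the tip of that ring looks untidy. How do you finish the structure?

X-rays see electrons, and oxygen has only one fewer than fluorine. Give a program enough partial fluorines and it can imitate a pair of oxygens. That matters here, because a summer in wet solvent can turn this kind of CF₃ into a carboxylic acid. We have scant evidence about how readily it happens, but reaching straight for disorder could hide it entirely.

So take those terminal atoms away, refine, and count the difference peaks. Do you see two, about 123 degrees apart, around a flat carbon? Think carboxyl. Do you see three at about 106 degrees, or a doughnut? Think CF₃.

Then go back to the vial. Put the liquid through high-resolution negative electrospray and look 23.998 daltons below the mass of your original solid. Run washed crystals too, because they need not match the liquid.

If you find carboxyl, refine free oxygens, sort out protons and counterions, and rename the compound. If you find fluorine, you have earned your disorder model.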